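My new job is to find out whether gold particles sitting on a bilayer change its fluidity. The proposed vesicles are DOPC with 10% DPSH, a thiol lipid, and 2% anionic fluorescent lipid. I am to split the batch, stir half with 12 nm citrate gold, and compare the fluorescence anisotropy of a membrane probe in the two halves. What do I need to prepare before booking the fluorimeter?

Both partners are negative, the gold from citrate and the membrane from the dye lipid and DPSH's phosphate. They repel, and with these vesicles the gold stays in solution. I could end up reporting that surface gold has no effect without ever having any on the surface.

I need positive vesicles first. Temporary acidification is an option, but I can tolerate a cationic product, so I'll use DOPC, DOTAP, DPSH and dye lipid at 63:25:10:2 by mass, extruded through 100 nm pores in 10 mM Tris. I'll stir 100 µL at 3 mg/mL into 220 µL of gold (about 1 mM gold atoms) for 2 h at 350 rpm and room temperature.

Before reading anisotropy, I want a Z-average up by some 15–45 nm, polydispersity no higher than about 0.2, no free-gold peak and a red-shifted plasmon. Calling the link covalent would also take a DPSH-free control, since charge alone might hold it.

DOTAP could itself alter fluidity, so I'll draw both the bare and the decorated halves from one DOTAP batch.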